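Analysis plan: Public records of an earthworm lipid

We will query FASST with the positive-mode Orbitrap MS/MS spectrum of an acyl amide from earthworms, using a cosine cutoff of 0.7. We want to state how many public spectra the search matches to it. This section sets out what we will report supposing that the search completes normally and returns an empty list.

Counting directly from FASST output normally overstates raw-spectrum matches for such lipids, because most hits fail the 0.7 cutoff when rescored on raw data. An empty list, however, contains nothing to rescore. That check can only remove hits, so it could not alter a total of zero.

The result would not show that the lipid is absent from the deposited samples, and we will make no such claim. We will take the output as it stands, give the search settings, and report that no matches were found.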